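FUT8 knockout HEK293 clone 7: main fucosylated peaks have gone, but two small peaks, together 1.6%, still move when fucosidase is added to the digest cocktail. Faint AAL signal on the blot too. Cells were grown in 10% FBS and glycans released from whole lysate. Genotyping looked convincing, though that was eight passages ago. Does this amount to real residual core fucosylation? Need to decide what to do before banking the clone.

Probably not. Bovine kidney fucosidase and AAL both recognise antennary fucose, which HEK293 cells still make without FUT8, so that is my first bet. Next is core fucose on FBS glycoproteins carried into the lysate. Bovine kidney fucosidase can also carry trace hexosaminidase, so unless your cocktail already includes that enzyme, GlcNAc loss could mimic fucose loss, though it wouldn't explain the blot. A small population of FUT8-positive cells is less likely, but worth excluding. Freeze a few provisional vials now and hold the master bank for the checks below.

The quickest test is to repeat the cocktail with no fucosidase, your current one, and an α1-3/4-specific enzyme such as almond meal fucosidase, with parental glycans alongside. Also give an afucosylated G0 standard your current fucosidase alone, matching amounts and time. If G0 shifts, repeat with a recombinant fucosidase that cleaves core fucose. If the α1-3/4-specific enzyme moves both peaks, the fucose is antennary and no reason to reject the clone. Resistance leaves core fucose possible, especially if the peaks coelute with parental core-fucosylated species, but confirm by MS that they contain fucose. For the blot, use PhoSL or LCA, which are more selective for core fucose, and include a PNGase F-treated lane. Avoid blocking with milk, since its glycoproteins bind lectins.

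To test for carryover, release glycans from your complete medium and look for the same two peaks. Also grow some cells serum-free for 48 to 72 hours, wash three times with PBS and profile again. Wash by pelleting, as HEK293 cells detach easily. A marked drop points to FBS, even if a trace remains.

Meanwhile, re-genotype the current passage by deep amplicon sequencing, because Sanger can miss a subpopulation of a few percent. Look for in-frame alleles as well as wild type, remembering that HEK293 may carry more than two copies.

If all alleles are disrupted and the peaks are explained by antennary fucose, serum or an enzyme contaminant, bank it. If potentially functional alleles turn up, reclone from the earliest stock or choose another clone. Should it remain ambiguous, express an IgG in serum-free medium and examine its Fc glycopeptides by LC-MS, which shows directly whether these cells can add core fucose.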